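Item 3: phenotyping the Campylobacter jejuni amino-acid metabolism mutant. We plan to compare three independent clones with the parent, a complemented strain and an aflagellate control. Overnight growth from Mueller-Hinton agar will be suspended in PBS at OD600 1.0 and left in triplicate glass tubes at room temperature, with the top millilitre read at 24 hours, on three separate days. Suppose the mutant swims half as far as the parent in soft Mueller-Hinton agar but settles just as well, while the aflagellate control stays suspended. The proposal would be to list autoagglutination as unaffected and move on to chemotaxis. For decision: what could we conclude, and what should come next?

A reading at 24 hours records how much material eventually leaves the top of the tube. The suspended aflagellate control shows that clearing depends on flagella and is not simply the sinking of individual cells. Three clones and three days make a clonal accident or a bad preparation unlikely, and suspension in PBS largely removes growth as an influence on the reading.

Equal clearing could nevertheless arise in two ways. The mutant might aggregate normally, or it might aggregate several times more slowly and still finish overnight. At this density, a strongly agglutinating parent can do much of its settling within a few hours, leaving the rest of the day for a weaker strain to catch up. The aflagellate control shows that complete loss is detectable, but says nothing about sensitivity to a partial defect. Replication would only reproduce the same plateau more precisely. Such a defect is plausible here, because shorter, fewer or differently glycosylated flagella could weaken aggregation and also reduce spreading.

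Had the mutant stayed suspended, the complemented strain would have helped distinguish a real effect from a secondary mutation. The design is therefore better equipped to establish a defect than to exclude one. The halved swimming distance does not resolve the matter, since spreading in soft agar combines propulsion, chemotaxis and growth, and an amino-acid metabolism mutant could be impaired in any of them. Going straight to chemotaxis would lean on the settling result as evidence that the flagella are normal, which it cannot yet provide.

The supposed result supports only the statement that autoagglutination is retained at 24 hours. Even that applies only to PBS. Cells stick to one another through their surfaces, so the surrounding liquid is part of the test. Would a weakened strain still keep up in a different one? Argument cannot answer that, or say which liquid to choose.

The guidance here is empirical. A mutant with fewer flagellated cells can settle like its parent in both PBS and plain Mueller-Hinton broth, yet agglutinate less at 24 hours when the broth contains 0.002% Tween-20. That difference can fade by 48 hours. The evidence is thin, the reason is untested, and it is unknown whether earlier readings in PBS would serve equally well.

Autoagglutination should not yet be listed as unaffected. Before chemotaxis, run the same strains at OD600 1.0 in PBS and in Mueller-Hinton broth with 0.002% Tween-20, side by side, adding 10 µL of 1% stock per 5 mL of broth. Read the top millilitre at the start and at 24 hours, and report both media. A deficit shared by the clones and corrected by complementation would make the flagella the next subject.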